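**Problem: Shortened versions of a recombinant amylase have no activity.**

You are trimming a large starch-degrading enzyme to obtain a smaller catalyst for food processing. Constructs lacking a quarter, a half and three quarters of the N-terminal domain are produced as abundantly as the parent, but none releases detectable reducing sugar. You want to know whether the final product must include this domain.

**Action:** Cut further before deciding. Each construct carries a broken domain that may misfold or inhibit the enzyme, regardless of yield. Removing that remnant can restore activity.

Find the domain's end in a structural model, and start new constructs at three or so nearby positions. Assay equal amounts beside the parent and an empty-vector preparation, incubating long enough to detect a few percent of parental activity. Reproducible activity means the domain is optional under those conditions. Recovery is not guaranteed, but the partial deletions cannot predict the outcome.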